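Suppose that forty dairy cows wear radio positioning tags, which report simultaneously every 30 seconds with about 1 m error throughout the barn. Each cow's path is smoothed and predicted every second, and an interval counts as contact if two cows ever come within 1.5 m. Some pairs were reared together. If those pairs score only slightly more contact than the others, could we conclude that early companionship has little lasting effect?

Poor reception in favourite resting places is the obvious objection, but accuracy here is the same throughout the barn.

The less obvious issue is that a relationship between two individuals is being read from estimates made for each alone, on a scale similar to the error. A procedure that improves each path has no obligation to preserve their spacing. Partners who are often close have many contacts at stake, whereas passing acquaintances have few and stand mainly to gain from filled gaps.

In GPS tracking of wild pigs, interpolation exposes rare meetings yet can depress rates among group-mates, probably through such separate smoothing. Whether barn tags behave likewise needs checking. If they do, cows reared together could lose contacts while unfamiliar cows gain brief ones in the alleys. The contrast would shrink from both sides, and a lasting bond would be overlooked.

The conclusion must therefore wait until every pair's interpolated rate has been compared with its raw rate, on the same 30-second basis. Counting any close second does not ensure that gains exceed losses. The analyst should count pairs that appear, disappear, rise and fall in each rearing category, examine smoothed separations whenever the tags recorded contact, and repeat at thresholds such as 1 and 2 m. If smoothing is responsible, companions should show recorded contacts that the fitted paths lack, and both sets of rates should then be reported.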